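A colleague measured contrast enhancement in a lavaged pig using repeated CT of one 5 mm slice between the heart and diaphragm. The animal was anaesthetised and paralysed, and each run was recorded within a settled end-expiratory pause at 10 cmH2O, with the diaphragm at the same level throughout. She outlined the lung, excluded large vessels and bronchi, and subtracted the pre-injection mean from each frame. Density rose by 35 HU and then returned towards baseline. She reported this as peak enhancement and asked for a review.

The subtraction is appropriate. A stationary slice becomes harder to interpret when frames come from different phases of a breath. Pig lung at this level tends to be denser towards the hila, so inspiration brings denser tissue into view, which can hide part of a density fall or create a small apparent rise. That gradient is not found consistently across laboratories, and should be checked with adjacent slices in any experiment that scans during breathing.

Here, all frames belong to one pause, and the diaphragm stayed put. No inspiration carried new tissue into the plane, so baseline and peak describe the same piece of lung. With no displacement, a gradient along the lung contributes nothing to their difference.

She should keep her analysis: average the frames before contrast arrives, apply the same mask throughout, subtract that baseline, and read off the peak. Her exclusion of large vessels is useful because they enhance strongly. The 35 HU can be reported as peak enhancement of that slice at the stated airway pressure, without a motion adjustment.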